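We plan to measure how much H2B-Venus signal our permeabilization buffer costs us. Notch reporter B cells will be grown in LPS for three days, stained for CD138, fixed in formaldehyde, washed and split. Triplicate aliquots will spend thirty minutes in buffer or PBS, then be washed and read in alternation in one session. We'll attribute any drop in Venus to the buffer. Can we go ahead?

Instrument drift is what most people would query, and alternating the tubes takes care of it. What catches my eye is that you assign all fading to one cause in a population containing differentiating cells. A shift in cell state can alter a label's lifetime and masquerade as the effect under study. In live B cell cultures, dilution alone doesn't account for Venus: within a generation, dim cells become commoner as CD138 rises, possibly through protein removal. About half of marginal zone founders are already dim despite high Hes1, and appear predisposed to differentiate.

To bias your comparison, however, that biology would have to proceed differently in the two sets of tubes. Yours come from one fixed suspension, in which nothing can divide or differentiate. Run it as written, and report the buffer's background-subtracted median as a percentage of the PBS value.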